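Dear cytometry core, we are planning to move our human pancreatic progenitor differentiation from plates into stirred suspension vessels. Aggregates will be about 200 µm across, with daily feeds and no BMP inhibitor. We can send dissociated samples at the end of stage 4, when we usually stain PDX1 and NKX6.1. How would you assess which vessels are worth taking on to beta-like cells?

Thanks for the details. Whatever we stain will be standing in for something the cells have yet to do. A test of one prerequisite passes everything that fails on another, so it tends to be generous. Microbiologists, for instance, often call a gene active because a repeat within it keeps the reading frame intact. Yet an in-frame version with one extra amino acid can lack detectable activity, for reasons nobody knows.

PDX1 and NKX6.1 are your intact reading frame. Without BMP inhibition, cells carrying both can harbour an intestinal program and make very few endocrine cells. We don't know how your aggregates will behave, but we suspect that the usual pair could send unproductive vessels forward.

We suggest staining PDX1, NKX6.1 and CDX2 together, so please include definitive endoderm as a negative control. We'll report the CDX2+ fraction within the double-positive gate, because productive cultures can have CDX2 in their NKX6.1-negative cells. If co-expression is high, trial 50 ng/mL Noggin across stages 2–4.

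There is no validated cutoff, and a low fraction is insufficient: brief early LDN193189 achieves one without Noggin's gain in yield. Please induce a sample from each initial vessel, so that we can calibrate our gate against C-peptide+/NKX6.1+ output.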